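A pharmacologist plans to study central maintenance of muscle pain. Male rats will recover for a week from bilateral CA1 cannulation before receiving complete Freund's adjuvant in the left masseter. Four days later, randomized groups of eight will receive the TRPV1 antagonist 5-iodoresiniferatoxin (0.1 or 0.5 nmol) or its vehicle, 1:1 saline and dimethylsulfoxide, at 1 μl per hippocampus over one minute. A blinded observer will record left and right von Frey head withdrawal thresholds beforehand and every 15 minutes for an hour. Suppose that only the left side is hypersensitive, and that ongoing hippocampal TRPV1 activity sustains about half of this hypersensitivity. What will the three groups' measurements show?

The von Frey test measures the force at which a rat pulls its head away, so hypersensitivity appears as a lowered threshold. Blocking TRPV1 in the hippocampus should remove whatever part of that lowering depends on ongoing channel activity there, while leaving the part maintained by the inflamed muscle and other pathways. Local infusion delivers the antagonist within minutes, which suits an hour of testing.

Could the infusion simply make the rats less responsive and so imitate relief? All three groups receive the same volume of 50% dimethylsulfoxide, so any effect of the solvent or infusion is shared and cannot explain a difference between drug and vehicle. The drug itself would have to cause sedation or impair movement, which is unlikely with at most 0.5 nmol per side in a structure that is not needed to execute head withdrawal. General unresponsiveness after bilateral infusion would also raise the threshold on the right, which is already being measured in every rat. There is little reason to expect it, and it would not pass for selective relief.

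Before infusion, all three groups will therefore have similarly low left thresholds and normal right thresholds. The vehicle group will stay near those values throughout the hour. In the antagonist groups, left thresholds will rise, probably within the first 15 to 30 minutes. The 0.5 nmol dose should give the larger or longer effect, unless 0.1 nmol already blocks most of the relevant channels.

With full blockade, the left threshold will recover about halfway to normal. For illustration, if the right threshold were 100 units and the left 40, the left would rise to roughly 70. Right thresholds will remain essentially unchanged in all groups, so the measurements will show partial reversal of hypersensitivity, confined to the inflamed side of drug-treated rats.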